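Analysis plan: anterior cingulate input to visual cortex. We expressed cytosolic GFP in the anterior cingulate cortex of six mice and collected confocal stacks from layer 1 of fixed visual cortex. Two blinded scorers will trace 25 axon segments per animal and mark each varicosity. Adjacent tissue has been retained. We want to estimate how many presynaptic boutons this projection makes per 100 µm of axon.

A quick tally labelled "bouton density" would include swellings that have no synapse and omit synapses on the thin shaft. GFP shows axonal volume, so both scorers can agree on a bulge that holds only a mitochondrion. A size cutoff cannot be trusted to exclude it.

1. We will calculate raw varicosity density, N / L, from count N and traced length L.
2. Where tissue permits, we will match imaged axons in volume electron microscopy, using blood vessels as landmarks. We will measure p, the fraction of varicosities with synapses, and search the shafts to obtain s, the fraction of presynaptic sites detected optically.
3. We will report p × N / (s × L), carrying uncertainty in both fractions and resampling mice.
4. Failing calibration, we will report raw density with a labelled sensitivity range. Assuming p = 0.55–0.95 and s = 0.7–1 gives 0.55–1.36 times the raw value.

Laboratories disagree on these fractions, and whether pathway or method is responsible is untested. Any conclusion that depends on them will await a check on our own axons.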